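**Wetting dry samples can cost alkaloid signal**

When you adapt a pesticide QuEChERS method to alkaloids in dry plant material, the customary addition of water can cost signal. In dried herbal tea spiked with tropane alkaloids, citrate-buffered extraction with equal volumes of water and acetonitrile gives smaller LC-MS peaks than acetonitrile alone. Shaking for 30 minutes does not close the gap.

**Lost alkaloid or suppressed ionization**

One possible explanation is that the alkaloids, which are protonated at citrate pH, stay in the discarded aqueous layer. Another is that water draws out more matrix compounds that suppress ionization, so peaks shrink without any alkaloid being lost.

**Extract dry, then test water**

For dry green tea, extract 2.5 g with 20 mL of acetonitrile and no water. Vortex for 1 minute and shake for 30 minutes. Then add 1 g of magnesium sulfate, 0.25 g of sodium chloride, 0.25 g of trisodium citrate dihydrate and 0.12 g of disodium hydrogen citrate sesquihydrate. Vortex, centrifuge, clean up with PSA sorbent and magnesium sulfate, and concentrate twentyfold into methanol. Copy these conditions together before varying solvent volume or shaking time. Expect larger peaks from spikes than with water, though not necessarily complete recovery. Anisodamine gives a still larger peak with 10 mL of acetonitrile and no shaking.

To check your own matrix, extract blanks with and without water, keeping acetonitrile volume, salts and shaking equal. For each condition, spike one set before extraction and another in the final extract, and compare raw peak areas. A lower before-to-after ratio with water means extra loss during preparation. Smaller peaks from the final-extract spikes with water mean extra suppression. If neither appears, water costs no signal from spikes in your matrix.

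**Beyond spiked tea**

Don't assume that the advantage carries over to alkaloids held inside plant fragments. Spikes cannot show release from tissue, so compare both extractions on naturally contaminated material. Check first in other herbs, and before applying this advice to smaller water additions, alkaline or unbuffered partitioning, or aqueous extraction without phase separation.

**When water belongs**

A hydrated method already shown to be accurate and sensitive enough for your analytes and matrix can stay, because smaller peaks alone do not make its results wrong. Brewing in water is also right for measuring how much alkaloid reaches the drink.

For a new citrate QuEChERS method for tropane alkaloids in dried herbal tea, start with acetonitrile alone, and hydrate only if your own comparison supports it.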